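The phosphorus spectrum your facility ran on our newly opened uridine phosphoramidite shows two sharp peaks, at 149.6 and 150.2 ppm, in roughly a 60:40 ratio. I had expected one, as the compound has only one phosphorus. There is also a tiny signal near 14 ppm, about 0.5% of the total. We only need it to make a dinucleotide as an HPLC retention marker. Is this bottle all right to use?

Yes, the bottle is fine to use. The phosphorus is a stereocentre and the sugar is chiral, so the amidite is a mixture of two diastereomers, each with its own peak. A 60:40 ratio is normal, and both couple. The signal near 14 ppm is a trace of hydrolysed amidite, which is harmless at 0.5%.

Your protected dinucleotide may also give two HPLC peaks, but these will become one after deprotection to the ordinary phosphodiester. A phosphorothioate would remain a pair.

Use your usual excess, typically 1.2 to 1.5 equivalents in solution, in dry acetonitrile. Store the bottle under argon at −20 °C and let it warm fully before opening to keep condensation out.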